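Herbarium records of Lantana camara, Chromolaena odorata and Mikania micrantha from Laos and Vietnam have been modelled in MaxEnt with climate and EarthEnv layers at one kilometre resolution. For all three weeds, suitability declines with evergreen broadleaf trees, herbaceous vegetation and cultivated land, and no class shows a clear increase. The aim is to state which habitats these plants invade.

The telling detail is that contrasting classes all decline and none takes their place, although the weeds must grow in something.

Consider a simplified consensus in which source maps share 100 points among classes. Unanimous maps give one class all 100. Maps split evenly among m labels give each 100/m, even on uniform ground. Records concentrated in disputed pixels thus lack high scores for any class, while the background includes them, and the fitted curves slope downward.

Since splitting lowers the top score, certainty can be expressed as C = max(p1, ..., pK), where each p is a land class score. Include unmodelled classes and exclude open water. Map C against each weed's suitability, especially in cloudy highlands, and judge values at herbarium localities relative to background values.

A true mosaic of m equal parts also yields 100/m. It follows that low C cannot distinguish edges from errors or from vegetation the legend omits. If suitable sites have low C, report that association and defer habitat claims until field records or independent, finer images resolve it.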